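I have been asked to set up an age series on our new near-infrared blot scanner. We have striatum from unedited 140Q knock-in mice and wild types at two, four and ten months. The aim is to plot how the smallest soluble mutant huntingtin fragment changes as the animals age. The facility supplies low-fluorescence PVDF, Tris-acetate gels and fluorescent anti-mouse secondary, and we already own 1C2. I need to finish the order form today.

I should order mEM48 and nitrocellulose. A sensitive scanner cannot recover a fragment lost with PVDF, and 1C2 may miss endogenous exon 1-sized huntingtin despite the expansion. Seeing larger fragments with 1C2 would not settle the matter.

Those recommendations each rest largely on one laboratory, and others report mixed results. My pilot will therefore cross both antibodies with both membranes, titrating mEM48 from 1:50 once I have confirmed that our allele has its epitope.

I also need repeat-matched exon 1 transgenic lysate, diluted to avoid saturation, to position the measurement boxes. On the facility's gels the band may sit near 100 kDa, whereas on the 4-12% Tris-glycine gels I plan to buy it should sit near 50 kDa. The secondary will also detect mouse heavy chain there, so each age needs a wild-type lane.

I will load whole RIPA sonicates containing protease inhibitors, transfer everything up to the wells, and normalize to total protein. Stacking-region signal gets its own box, because a soluble band that fades with age may reflect aggregation.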